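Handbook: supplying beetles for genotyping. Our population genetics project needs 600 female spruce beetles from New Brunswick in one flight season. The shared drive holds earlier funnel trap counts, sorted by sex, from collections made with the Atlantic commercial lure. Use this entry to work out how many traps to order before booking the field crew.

Budget around MCOL, seudenol and spruce terpenes, without frontalin.

1. Order this blend, because it matches what eastern beetles emit. The frontalin-based Atlantic lure is mismatched, so its counts would inflate your order.
2. Pilot both in randomized blocks, adding the blend plus frontalin to test the omission. Expect roughly four to ten times the Atlantic catch, but verify it, since evidence is geographically narrow.
3. Divide 600 by confirmed spruce beetle females per trap per season. Females gain less than males and form only about a quarter of the catch.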